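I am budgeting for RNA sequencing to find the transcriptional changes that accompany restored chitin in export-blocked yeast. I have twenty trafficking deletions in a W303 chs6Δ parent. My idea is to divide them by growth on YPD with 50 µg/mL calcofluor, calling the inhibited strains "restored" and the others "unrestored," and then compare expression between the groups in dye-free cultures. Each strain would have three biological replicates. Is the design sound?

Not yet, because the comparison depends on labels that this plate may get wrong. In YPH499 chs6Δ, a strain with partly restored chitin can look fully resistant on it. That is a risk in W303 too, and such strains would contaminate your "unrestored" group however many replicates you sequenced.

First spot wild type, the parent and a known weak suppressor on YPD, buffered YPD and buffered synthetic complete (SC) medium at 0, 50 and 100 µg/mL calcofluor. Buffer with 0.7 M KH2PO4, pH 7.0, at 10% of final volume. Deleting APL6 gives a weak suppressor in YPH499, but verify its chitin in your background.

Score all twenty strains on both YPD and SC, using the lowest dose that separates the weak suppressor from the parent. Partial inhibition counts as a lead. Be wary of strains inhibited only on YPD at 100 µg/mL, as limited evidence suggests that this can happen without extra chitin.

Since the whole project rests on the grouping, measure chitin in every strain, compare it with the parent, and assign the groups from those values before ordering libraries.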